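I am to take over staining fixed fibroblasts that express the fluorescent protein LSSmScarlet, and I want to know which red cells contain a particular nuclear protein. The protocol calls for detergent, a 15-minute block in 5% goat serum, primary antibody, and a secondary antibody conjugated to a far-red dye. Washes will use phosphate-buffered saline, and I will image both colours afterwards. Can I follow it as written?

The word "block" makes me pause, because the kind used before peroxidase staining, 0.3% hydrogen peroxide for 15 minutes, destroys the fluorescent signal of purified LSSmScarlet in buffer. That matters when the reporter must be read after meeting peroxide.

My block is serum, which simply reduces nonspecific antibody binding. The secondary carries its own dye, so detection involves no peroxide either. The concern does not apply to any step here. I will stain as written, image both channels, and score the nuclear protein in the red cells.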